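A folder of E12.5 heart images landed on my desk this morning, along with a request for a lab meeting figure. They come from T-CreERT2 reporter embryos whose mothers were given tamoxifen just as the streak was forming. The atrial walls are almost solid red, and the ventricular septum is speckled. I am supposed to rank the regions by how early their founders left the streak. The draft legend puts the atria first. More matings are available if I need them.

Red tissue accumulates wherever drug and sufficient Cre coincided. One dose lasts upwards of a day, and T strengthens meanwhile, so late founders can label about three times more fully than early ones. I therefore cannot rank by redness, and a much earlier dose would mostly thin the signal. I need litters treated at increasing delays, through the first half of day seven. For each heart, I will calculate the red proportion of each region's myocardial area. The order in which regions drop out will give their order of departure.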